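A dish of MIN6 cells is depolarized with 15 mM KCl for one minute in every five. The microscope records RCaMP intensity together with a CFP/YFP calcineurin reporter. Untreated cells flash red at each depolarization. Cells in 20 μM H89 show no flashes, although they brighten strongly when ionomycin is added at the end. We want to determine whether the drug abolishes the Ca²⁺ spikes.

Fluorescence follows indicator occupancy, approximately θ = Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺. Take n = 2 and an illustrative spike from 50 to 150 nM.

For an early RCaMP, Kd is near 1,000 nM, so θ moves from 0.002 to 0.022. Noise can hide that change, while ionomycin's much larger rise remains obvious. For YC-Nano50, Kd is about 50 nM, so θ moves from 0.5 to 0.9. Spike detection should therefore rest on YC-Nano50.

Because it also uses CFP and YFP, co-express it with RCaMP in sister dishes lacking the calcineurin reporter. Apply identical pulses with and without H89, maintaining the drug from before the first pulse through every wash. Normalize the background-subtracted yellow/cyan ratio and red intensity to baseline, and verify that both follow untreated pulses.

Reversible, pulse-locked ratio rises exceeding buffer-only exchanges establish persistence in these parallel cells. Since θ levels off near 1, equal peaks cannot establish equal amplitudes, and a flat ratio is informative only after you exclude saturation at rest.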